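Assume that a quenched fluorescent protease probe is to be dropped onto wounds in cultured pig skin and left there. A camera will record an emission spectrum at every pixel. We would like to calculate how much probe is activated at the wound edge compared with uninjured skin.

Emissions add, so each pixel's spectrum is approximately:

S = a × intact + b × activated + c × tissue + d × stage.

Using one dye spectrum assumes that the first two shapes match. For GB119 on mouse tumor they differ, on the strength of one unquantified observation. Other probes remain an open question.

Therefore, measure both backgrounds, intact probe in a tube and just after application, and activated probe at peak response. Subtract autofluorescence from the probe references, fit the equation and report b, always with a protease inhibitor control.

Refit with a = 0. If b barely changes, use one spectrum with baseline subtraction. Otherwise, retain both terms.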